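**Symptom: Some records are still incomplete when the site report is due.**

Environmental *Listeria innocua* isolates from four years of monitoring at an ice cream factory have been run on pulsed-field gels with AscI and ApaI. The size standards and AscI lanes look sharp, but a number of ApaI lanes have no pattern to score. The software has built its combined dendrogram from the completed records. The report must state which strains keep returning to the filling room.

Certain *L. innocua* clones consistently yield readable AscI profiles without usable ApaI profiles. Your incomplete records could therefore contain every isolate of the filling room's oldest resident, which the combined dendrogram would miss altogether.

1. Restore all isolates with acceptable AscI lanes and cluster on that enzyme, using Dice, UPGMA and 1.5% position tolerance.
2. Retry ApaI once on fresh plugs with a known ApaI-cutting control. The XbaI-digested size standard says nothing about ApaI activity.
3. If the control fails, correct the run. If neither enzyme cuts, suspect the plug.
4. If the control works and the plug cuts with AscI but again fails with ApaI, stop retrying. Enter "ApaI non-typeable" in the pulsotype, distinct from "not tested", and confirm that the software retains it.
5. Recalculate recurrence, flag conclusions based on AscI only, and check isolates from different dates by sequencing.

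To verify the diagnosis, count failures by AscI type and by run. Those tracking a type across runs point to the strain, while those tracking a run point to technique. Methylation is a possible but untested explanation.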